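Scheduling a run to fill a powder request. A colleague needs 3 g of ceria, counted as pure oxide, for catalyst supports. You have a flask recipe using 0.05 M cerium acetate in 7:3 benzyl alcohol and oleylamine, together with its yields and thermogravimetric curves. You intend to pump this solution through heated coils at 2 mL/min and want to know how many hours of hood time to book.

Any schedule depends on the tube staying open, and this solution will clog it if pumped alone. Fix that first by adding water at 1.5 mL/min through a cold T-fitting and allowing it to boil in the coils. The steam appears to keep the reaction droplets moving, so fitting a back-pressure regulator could defeat the purpose. With 1 mm bore fluoropolymer tubing, provide 3 m at 120 °C, 3 m at 180 °C and 3 m to cool. Fasten the outlet in a vented bottle behind the hood shield.

Next, estimate the time. The theoretical ceiling is 0.05 mmol/mL × 2 mL/min × 172 mg/mmol, or 17.2 mg/min, but plan on recovering about three quarters of that as oxide. Book roughly four hours of collection, plus setup.

Refine this figure by washing a timed fraction with ethanol and cyclohexane, then drying and weighing it. Subtract its own thermogravimetric loss, usually about a fifth. Keep comparing fractions, since long-term fouling is uncharacterized. Also ask whether your colleague can accept crystals about twice the flask diameter.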